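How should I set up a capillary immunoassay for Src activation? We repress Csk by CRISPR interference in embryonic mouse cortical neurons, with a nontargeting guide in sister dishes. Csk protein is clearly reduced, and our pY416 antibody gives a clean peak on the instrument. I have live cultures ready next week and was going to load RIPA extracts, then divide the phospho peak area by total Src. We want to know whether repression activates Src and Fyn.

**Best answer:** Change the sample you load. Adaptors such as Pag1 bring Csk to the plasma membrane, while Fyn also sits around the nucleus, where Csk is scarce. That unaffected kinase probably dilutes the response, so a whole extract can look almost unchanged on any instrument. Dividing by total Src leaves the pools mixed. Collect the kinases bound to surface proteins instead:

1. Handle each Csk dish alongside its control. Rock the intact cells for 30 minutes at 4°C in PBS with 0.5 mg/mL membrane-impermeable sulfo-NHS-biotin.
2. Quench by washing twice with 50 mM glycine in PBS.
3. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. **Leave out SDS**, and therefore your RIPA. The kinases carry no biotin and must stay attached to labeled partners.
4. Keep on ice for an hour, sonicate, and centrifuge at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
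5. Mix the rest with streptavidin-Sepharose for an hour at 4°C.
6. Wash well in 50 mM Tris, 150 mM NaCl and 2 M urea.
7. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Dilute to your instrument's buffer limits, and measure pY416 in one run at loads a dilution series shows to be unsaturated.
8. With loaded proportions fixed, calculate R = pull-down peak area / input peak area. Divide each Csk R by its control R, and compare independent preparations against one with a one-sample t test.

Report both areas too, since cell-wide activation can leave R flat. Check background without biotin, leakage with a cytosolic marker, capture with streptavidin detection, and recruitment with total Src and Fyn. The pY416 antibody cannot separate the two kinases.

Support comes from limited shRNA work read by blotting, so pilot your version to establish effect size and replicate needs.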